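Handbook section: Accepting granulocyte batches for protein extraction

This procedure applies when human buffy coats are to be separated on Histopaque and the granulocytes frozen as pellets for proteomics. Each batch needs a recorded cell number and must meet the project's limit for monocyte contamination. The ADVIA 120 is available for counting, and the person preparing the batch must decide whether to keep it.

1. Record only the analyser's total. Separated neutrophils show less peroxidase signal and some register as monocytes, which can fail a clean batch but leaves the total intact.
2. Before pelleting, make a Pappenheim-stained cytospin, because cell appearance is independent of peroxidase. This is bench practice that has not been numerically compared with the automated differential.
3. Classify several hundred cells, and more for batches near the limit, because small monocyte counts are imprecise.
4. Accept or reject the batch on the slide's monocyte percentage, since that reflects the cells actually present.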